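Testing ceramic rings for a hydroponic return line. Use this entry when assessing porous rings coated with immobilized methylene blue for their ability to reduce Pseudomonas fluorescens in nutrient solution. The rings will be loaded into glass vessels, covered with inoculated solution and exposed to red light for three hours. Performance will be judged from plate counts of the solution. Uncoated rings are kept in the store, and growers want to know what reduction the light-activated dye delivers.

Measure the dark loss with coated rings, and use it as your baseline whenever it differs from the dark loss with uncoated rings.

1. Prepare four groups: coated and illuminated, coated and dark, uncoated and illuminated, and uncoated and dark. Use at least three vessels per group, so that a real difference can be distinguished from plating scatter.

2. Match the ring load, solution volume, inoculum, mixing and temperature. Run every group for all three hours, since a shorter control would miss part of the background.

3. Plate the solution from each vessel at the start and end. Calculate its loss as log10(starting count/ending count), then average within groups.

4. Compare the two dark groups. This is the check that matters most, because counts in the liquid can depend on which surface is present. In buffer, E. coli falls by about half over a couple of hours with bare roughened acrylic, light or no light, yet stays nearly steady in darkness when that acrylic is coated with ZnF16Pc. Subtracting the bare control then wipes out roughly 0.3 log of genuine light-dependent reduction. Ceramic in nutrient solution might show a smaller gap, a reversed one or none.

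5. Find the effect of the lamp alone by subtracting the uncoated dark loss from the uncoated illuminated loss. The dye earns no credit for this part.

6. Subtract the coated dark loss from the coated illuminated loss, and then remove any lamp effect. If both corrections are negligible, it is reasonable to quote the coated illuminated loss directly, with the controls alongside.

7. Record all four group means. A large loss with uncoated rings is not by itself grounds for marking down the coating. If the dark groups agree, the ordinary uncoated correction is acceptable. If they disagree, give growers the figure from step 6 and enter the uncoated loss on a separate line.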